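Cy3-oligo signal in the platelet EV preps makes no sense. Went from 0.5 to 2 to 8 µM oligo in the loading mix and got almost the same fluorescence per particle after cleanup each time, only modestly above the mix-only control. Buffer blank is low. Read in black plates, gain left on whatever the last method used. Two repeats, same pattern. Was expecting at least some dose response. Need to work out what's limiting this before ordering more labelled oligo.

I should rule out detector saturation first, since an inherited gain could flatten all three doses and squeeze them towards the mix-only control. A low blank doesn't exclude that. I'll check whether the raw counts sit near the reader's ceiling, then read a twofold dilution series of the 8 µM prep alongside free Cy3-oligo standards, at about 535 nm excitation and 580 nm emission. If the signal doesn't halve with dilution, I'll set the gain so the brightest well reaches about 80% of full scale and reread whatever is left.

If the readings are linear, my next bet is that most of the signal is oligo bound to a limited number of surface sites, with little getting inside. That would explain both the plateau and the high control. I'll compare untreated, Benzonase-treated and Benzonase plus 0.1% Triton aliquots, using 1 to 2 mM magnesium for 30 minutes at 37 °C. Each needs another size-exclusion cleanup, because digested Cy3 still fluoresces, and free oligo should go through too, to prove it's digestible. Signal lost with nuclease alone is external, while signal lost only with detergent is probably inside.

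Self-quenching could also hide a real increase. Lysing an aliquot in Triton, against standards in the same buffer, should reveal that through a jump at the higher doses. If so, I'll quantify after lysis or use one part labelled to nine parts unlabelled oligo.

Aggregates are the other candidate, especially if the loading step uses electroporation or a transfection reagent, since they can inflate both fluorescence and particle counts. I'll run oligo without EVs through the whole procedure and look at the two measurements separately.

If the plateau survives all that, I'll titrate down through 0.03, 0.1 and 0.5 µM at a fixed particle number, with a mix-only control at each dose, then vary the loading conditions. There's no reason to order more until protected signal rises with input.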